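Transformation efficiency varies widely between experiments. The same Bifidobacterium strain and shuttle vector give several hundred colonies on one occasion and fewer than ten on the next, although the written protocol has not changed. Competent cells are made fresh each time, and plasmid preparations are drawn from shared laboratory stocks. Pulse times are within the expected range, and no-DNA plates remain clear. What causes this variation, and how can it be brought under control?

The shared plasmid stocks are the likeliest cause. Preparations from different E. coli or Bifidobacterium hosts carry different methylation, which can greatly alter how much DNA survives restriction in the recipient. They may also differ in true concentration and supercoiled content. Normal pulse times and clear controls argue against excess salt and failed selection, but say little about competence.

In order of likelihood, the variables to control are these:

- Plasmid source is best fixed by making one large preparation from a recorded host, quantifying it by fluorometry, checking it on a gel and freezing single-use aliquots. Use dam/dcm-negative E. coli unless a host with the recipient's own methylation is available. Methylation from another strain, even of the same species, can be worse than none.
- Cell state varies between fresh batches. Start from a new seed vial, use one medium lot, harvest at a fixed OD600 near 0.5 and standardise the final cell density.
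- Oxygen exposure and handling time affect survival. Use fresh cysteine, pre-reduced media and timed washes and recovery.

To separate these, test two or three existing preparations in duplicate on one batch of cells, then repeat on another day. Differences that follow the tube implicate the DNA, whereas a shift in all samples implicates the cells or handling. Viable counts after pulsing distinguish poor survival from poor uptake.

Thereafter, include a reference aliquot in every experiment. If cell batches remain erratic, try freezing one large batch at -80 °C in wash buffer with glycerol. Twofold to threefold variation is normal.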